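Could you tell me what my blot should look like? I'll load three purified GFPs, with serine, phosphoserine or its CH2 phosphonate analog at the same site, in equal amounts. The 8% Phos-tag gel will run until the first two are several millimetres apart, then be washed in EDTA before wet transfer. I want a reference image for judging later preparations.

People usually fear poor transfer from these gels, but your EDTA wash addresses that.

Notice, though, that two of your samples decide when all three stop. The best endpoint for a hard separation can be well past the best for an easy one, because bands broaden as well as move. Your analog lane gets no say, and if it suffers, your reference will make sound protein look scarce or heterogeneous.

You might predict a middle band from the phosphonate's higher second pKa. In fact it can lag far behind both others, and at your endpoint it may be diffuse. No mechanism is known, and the distance may vary with the site.

For the reference image, try 25 mA for 100–120 minutes and transfer the entire resolving gel. Choose the earliest stop giving a compact high analog band, even though serine and phosphoserine coincide, and score later preparations against that band. Show the other two apart on a second, longer gel.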